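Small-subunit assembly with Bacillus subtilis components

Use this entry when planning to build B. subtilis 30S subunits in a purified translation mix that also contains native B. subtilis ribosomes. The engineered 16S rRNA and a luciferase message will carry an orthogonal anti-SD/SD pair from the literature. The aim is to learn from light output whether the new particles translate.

1. Assume native ribosomes might read the reporter. In E. coli PURE, leak varies by lab from undetectable to around 10% of normal expression, enough to imitate assembly.
2. Measure triplicates of orthogonal and normal-SD reporters with your working amount of native subunits, plus no-30S blanks. These reveal leak, full expression and background.
3. If it leaks, try complementing both the standard strong SD and the anti-SD. Retest, because the benefit is known for reconstituted E. coli subunits.
4. Begin assembly experiments when native subunits give blank-level light and matched subunits give clear signal.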